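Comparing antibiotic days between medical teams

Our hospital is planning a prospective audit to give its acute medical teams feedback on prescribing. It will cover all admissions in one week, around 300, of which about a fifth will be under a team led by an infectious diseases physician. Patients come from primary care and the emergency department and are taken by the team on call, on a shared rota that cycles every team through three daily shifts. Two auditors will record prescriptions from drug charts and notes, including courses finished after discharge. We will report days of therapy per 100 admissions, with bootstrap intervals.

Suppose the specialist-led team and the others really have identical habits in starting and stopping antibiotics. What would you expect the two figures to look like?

My first question is whether the teams get comparable patients. A specialist who attracted infection referrals could look like a heavy prescriber despite identical habits. Here, though, the rota assigns patients, and every team cycles through the shifts. One week may leave some imbalance in nights or weekends, but even a 30% excess of treated patients would require considerable sorting, and I see no route for that. Counting courses after discharge also stops differences in length of stay from truncating the totals.

Chance looks much larger. If roughly 35% of patients receive antibiotics for about eight days, I get 280 days per 100 admissions. The specialist's 60 admissions would include only about 21 treated patients, against 84 elsewhere. With a rough standard deviation of five days per admission, the standard errors are about 65 and 32 days per 100 admissions, giving a 95% margin on the difference of about 140. A single six-week course would add 70 to the specialist's figure.

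I would therefore expect similar figures, with no systematic gap, overlapping bootstrap intervals and a specialist interval about twice as wide. They could easily differ by a quarter through chance, but the interval for their difference should usually include zero.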